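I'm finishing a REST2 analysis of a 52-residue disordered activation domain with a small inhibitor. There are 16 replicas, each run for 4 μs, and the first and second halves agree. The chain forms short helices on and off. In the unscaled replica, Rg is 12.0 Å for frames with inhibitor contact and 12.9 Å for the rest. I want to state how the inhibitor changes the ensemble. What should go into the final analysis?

Add an inhibitor-free simulation with identical force field, box and temperature ladder, and comparable duration. Your noncontact frames could exceed its Rg by about 1 Å even though the halves agree, which would explain your whole difference. Subtract its mean Rg from both your bound and unbound means, combining blocking errors in quadrature. The first result measures the binding effect, and the second tests your old baseline. Then compare compact helical populations on Rg–helicity maps, because these can grow without mean Rg moving. Without that run, leave the inhibitor's effect undetermined.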